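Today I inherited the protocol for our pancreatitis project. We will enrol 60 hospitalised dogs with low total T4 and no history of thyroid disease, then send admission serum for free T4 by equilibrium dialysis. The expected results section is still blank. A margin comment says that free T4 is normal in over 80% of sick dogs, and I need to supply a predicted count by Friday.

I am tempted to write 48, but that 80% includes dogs with normal total T4, whose free T4 is nearly always normal. We exclude those dogs, and pooling flatters the ones that remain.

For our subgroup I should allow 41% to 97% normal, or about 25 to 58 dogs. The evidence is limited and laboratories disagree for reasons not yet established, so I will state the whole range.

The best way to narrow it is to ask our laboratory for its results in similarly ill euthyroid dogs with low total T4, using its current kit and reference interval. If it has only pooled figures, I can approximate p = 1 − f/t, where f and t are the fractions with low free and low total T4. That assumes low free T4 occurs only with low total T4 and high results are rare.

Measurement conditions can move the answer greatly, so I will pilot some sera and specify one laboratory and one thaw. Low free T4 during pancreatitis will not establish hypothyroidism, so recovered dogs need retesting two to four weeks after discharge.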